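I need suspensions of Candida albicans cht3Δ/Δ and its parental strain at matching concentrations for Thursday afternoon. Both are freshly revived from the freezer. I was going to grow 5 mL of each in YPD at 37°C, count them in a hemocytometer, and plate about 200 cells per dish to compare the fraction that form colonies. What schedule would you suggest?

Use Winge agar for the precultures. In YPD broth the mutant fails to separate, even at 30°C, and each cluster yields just one colony, making viability look poor. On this lean agar it appears to separate like its parent.

Streak both strains on Tuesday at 7 p.m. Restreak on fresh Winge agar 24 hours later, and harvest directly into PBS after another 14 hours, at 9 a.m. Thursday. Keep both incubations at 30°C. Evidence for this is sparse, so check in the hemocytometer that singles and budding pairs predominate.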